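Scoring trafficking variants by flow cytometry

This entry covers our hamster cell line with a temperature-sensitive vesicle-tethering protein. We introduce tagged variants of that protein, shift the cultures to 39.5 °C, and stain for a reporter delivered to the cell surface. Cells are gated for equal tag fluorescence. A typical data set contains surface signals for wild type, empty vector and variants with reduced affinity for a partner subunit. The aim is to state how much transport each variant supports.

1. **Score the variants in cells from which the endogenous protein has been removed.** Use a knockout maintained by a doxycycline-repressible copy, and switch that copy off before the assay. Heat alone may leave inactive protein on the partner, excluding weak binders much more than wild type. Equal-expression gates and empty vector cannot reveal this.

2. **Verify removal on a blot that distinguishes resident protein from the tagged variant.** Sample at the time of the assay, since leftover protein could still compete.

3. **Run identical constructs and gates in both lines.** Otherwise, a change in dose could pass for recovery. Where available, include a partly defective variant with normal binding. It should score similarly in each line.

4. **Include variants that already rescue well.** If the protein forms dimers or larger assemblies with itself, resident subunits may supply what a variant lacks. Such a variant can look normal until it has to work alone.

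5. **Assay the depleted line at 39.5 °C as well as at its usual temperature.** A variant that improves only in cooler cells may itself be heat-sensitive.

6. **Measure transport again in the depleted line.** Reporter readings from the original line are subject to the same competition as growth. Using median surface signals within each line and temperature, calculate percent rescue as 100 × (variant − empty vector)/(wild type − empty vector).

7. **Interpret differences at matched temperature.** Improvement confined to weak binders suggests competition. Test this by restoring the temperature-sensitive protein, which should lower their signal again. Assign a defect to the variant when it persists after removal.

8. **Keep interim claims narrow.** Write "rescues poorly in the temperature-sensitive line, possibly because of competition," and avoid claiming an intrinsic defect even at 39.5 °C. The supporting evidence comes from microbes and is mixed, so use the paired lines to establish whether each variant is affected.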